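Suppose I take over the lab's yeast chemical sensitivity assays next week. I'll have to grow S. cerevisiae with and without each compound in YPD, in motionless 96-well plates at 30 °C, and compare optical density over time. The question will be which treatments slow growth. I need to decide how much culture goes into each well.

OD curves from static yeast wells reproduce well or badly depending on how densely the wells were seeded. Sparse cells become scattered microcolonies whose replicate curves disagree, while denser ones become a smooth lawn with curves that overlay. A small counting error therefore can't justify a light inoculum, and the scatter could hide mild inhibition. I'll adjust log-phase cells to an OD600 of 0.02 from a cuvette reading, combine 100 µL with 100 µL of double-strength compound or control medium, and pipette gently three to six times. Every well will start at 0.01 in 200 µL.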